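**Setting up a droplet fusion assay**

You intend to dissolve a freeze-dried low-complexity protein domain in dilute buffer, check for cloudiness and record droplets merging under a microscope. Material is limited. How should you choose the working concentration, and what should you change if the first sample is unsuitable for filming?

**Background.** Cloudiness comes from scattered light, which depends on both the number and the size of droplets. Neither has to rise with protein concentration. For His-tagged TDP-43 low-complexity domain taken from powder into 10 mM phosphate at nominal pH 6.0, 40 μM gives fusing droplets a few micrometers across. At 100 μM they are below a micrometer and do not fuse, and 200 μM is about as clear as 20 μM. Adding protein to a disappointing sample can thus make it worse.

**For that preparation:**

1. Make about 40 μM and image after 5 min at 25 °C. Judge it by droplet size and fusion.
2. Whenever a sample is clear or fails to fuse, look at a more dilute one before spending more powder.
3. If you require 100 μM, include yeast RNA at a final 20 ng/μL. Fusing droplets appear within minutes, but aggregation starts no later, and your results now describe a protein–RNA mixture.
4. If a concentrated sample must stay free of RNA and will not fuse, use a microelectrode to compare its final pH with that of a fusing 40 μM sample. If they differ, remake it to match and compare at the same age.
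5. If that restores fusion, keep the concentration and control the pH. If fusion is absent at matched pH, make fresh samples, halving the concentration each time, and take the one that fuses best.

**For other proteins, buffers or preparation methods:**

1. Treat the reversal as a possibility to test. Buffer alone can also leave a sample clear, as the same domain barely forms droplets at 70 μM in 20 mM MES, pH 5.5.
2. Find the lowest concentration that gives droplets and try successive doublings, holding final pH and age constant.
3. Image each sample, and run the assay at the concentration whose droplets are large enough to follow and merge most readily.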